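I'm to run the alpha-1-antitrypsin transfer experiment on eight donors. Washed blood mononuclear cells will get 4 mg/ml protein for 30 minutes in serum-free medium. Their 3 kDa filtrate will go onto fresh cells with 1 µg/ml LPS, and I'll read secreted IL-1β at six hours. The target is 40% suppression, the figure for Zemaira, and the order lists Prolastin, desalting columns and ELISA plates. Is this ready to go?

The obvious worry is background antitrypsin from serum, but washed cells in serum-free medium take care of that.

What catches my eye is that the target and the order refer to different brands, with no run that includes both. Makers can meet the same description while differing in something a sensitive assay responds to. I remember that one bacterium can test oxidase-positive with one company's reagent and negative with another's, for unknown reasons, and end up with the wrong species name.

My equivalent would be calling eight donors unresponsive when the answer was set by the vial. The brand change alone doesn't tell me which way things will go, but what is known of these products does. Suppression follows the free thiol on Cys232, which probably contributes to it. Zemaira's reducing purification leaves that thiol abundant, whereas Prolastin is thiol-poor. The evidence is thin enough to allow a small effect, but I should expect about zero. Oxidized protein does better against ATP-triggered release, but my stimulus is LPS, and desalting won't uncap a cysteine.

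So it isn't ready. I'll obtain Zemaira, measure thiols per molecule in both lots after desalting, and pilot them within donors. Then I'll reset the cohort size from the thiol-rich lot, keeping Prolastin as a comparator.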